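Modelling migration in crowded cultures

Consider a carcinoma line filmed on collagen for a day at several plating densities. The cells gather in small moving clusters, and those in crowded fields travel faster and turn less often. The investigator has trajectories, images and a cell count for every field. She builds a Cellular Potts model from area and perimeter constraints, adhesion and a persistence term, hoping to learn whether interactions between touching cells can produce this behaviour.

Overlaying the speed curves is an inadequate test. Size constraints do not hold a cell's pixels together, so driven cells may fragment and penetrate their neighbours. The resulting error can be large enough to make speed rise where intact cells would slow down. The first four steps therefore take priority.

1. Inspect crowded runs with each cell in its own colour. Count its connected components, accounting for periodic boundaries, and graph the fragmented fraction against density.
2. Simulate all densities again with connectivity enforced, keeping every other setting fixed.
3. Verify that isolated cells still move realistically, since the constraint rejects some updates. Recalibrate as needed. The artefact's extent is not established, so cover a plausible range of propulsion strengths and contact energies.
4. Reject a speed increase that departs with the fragmentation. If it persists, withdraw adhesion, any alignment and other terms in turn to identify its source.
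5. Compare with experiment at the observed field densities. Exclude equilibration and sample positions far enough apart to suppress lattice noise, for example every 50 Monte Carlo steps.
6. Calculate C(τ) = ⟨e(t)·e(t+τ)⟩, where e is the unit direction of travel. Fit φ·exp(−τ/τp) to the nonzero lags and inspect the fit. For this culture, both speed and the persistence time τp should grow with density. Growth in speed alone is a warning.
7. Examine clustering and neighbour alignment, remembering that unsuccessful models also form local streams.

When intact cells fail these comparisons, return to the images for ideas. Actin feedback or simple pseudopods may still give slowing in crowds. Pseudopods that pull the cell and adhere at their tips can raise both speed and persistence without contact-triggered retraction. Support for that mechanism is qualitative and limited to one cluster-forming line, and it does not capture clusters loosening at high density, so check it against your own images. Finally, a successful model establishes sufficiency only. Soluble signals must be excluded experimentally.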